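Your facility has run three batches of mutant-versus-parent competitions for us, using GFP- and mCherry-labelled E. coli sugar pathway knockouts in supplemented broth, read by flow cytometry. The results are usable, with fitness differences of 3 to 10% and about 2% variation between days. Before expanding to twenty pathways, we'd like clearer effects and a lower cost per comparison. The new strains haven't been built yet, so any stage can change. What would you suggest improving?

I would build the new strains with short DNA barcodes and compete them as a pool, read by amplicon sequencing. One culture then tests all twenty pathways under identical conditions, without fluorescent protein burden. Make three independently barcoded clones per knockout and several of the parent, and sequence all samples together to keep costs down.

Delete whole pathways where you can. Removing only the transporter can hide the cost, because phosphotransferase systems overlap in specificity and another may feed the remaining enzymes. For single-gene knockouts, choose the first pathway-specific enzyme with no likely substitute, such as sorE for L-sorbose, though such blocks can accumulate toxic sugar phosphates and exaggerate the cost. Check that each strain fails to grow on its sugar alone over about 72 hours, and measure any inhibition separately in broth with and without the sugar.

For larger effects, make the sugar supply more of the growth, since broth offers plenty of other carbon. Try buffered minimal medium with 0.05% casamino acids and 0.1 to 0.2% sugar, alongside a no-sugar control. Keep a broth condition if that environment is your real question. Run four replicate pools through three daily 1:100 transfers, about 20 generations, and fit the slope of the log ratios, sampling from time zero. Starting from aliquots of one frozen pool should reduce variation between days.

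Pilot the medium and transfers with your existing strains before building anything. Pooling can mask defects through cross-feeding, so confirm key results pairwise. If you only need each knockout on its own sugar, flow cytometry from deep-well plates, with label swaps, may remain cheaper.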